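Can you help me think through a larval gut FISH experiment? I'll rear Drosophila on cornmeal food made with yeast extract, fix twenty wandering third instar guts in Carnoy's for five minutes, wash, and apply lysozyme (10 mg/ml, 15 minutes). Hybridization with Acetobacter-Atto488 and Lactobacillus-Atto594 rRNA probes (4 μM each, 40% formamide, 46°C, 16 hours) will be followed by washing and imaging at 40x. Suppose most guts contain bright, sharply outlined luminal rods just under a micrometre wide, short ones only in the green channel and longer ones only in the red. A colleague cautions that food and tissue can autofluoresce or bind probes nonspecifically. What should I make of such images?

Your colleague is right that gut tissue and cornmeal can fluoresce and hold on to probe, so consider what that would look like. Autofluorescence is usually spectrally broad, appearing as haze, irregular fragments or rounded granules, often in both channels. Sticky debris would also tend to collect both probes. One dye can be stickier than the other, but to explain your images the debris would have to form two populations of bacterium-sized rods, each with its own length and exclusive colour, in most guts. That is very unlikely. Yeast is a poor candidate too, since extract supplies no intact cells and yeast cells are several micrometres across.

Cross-hybridization to other bacteria is conceivable, but indiscriminate binding would give doubly labelled cells, and these two genera are the usual residents of laboratory flies. Their expected shapes also match the colours you describe.

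I would read the short green rods as Acetobacter and the longer red rods as Lactobacillus, present in the lumen of most guts. A no-probe or nonsense-probe gut would document the background for a figure, but your interpretation is already well supported by size, shape, location and channel separation.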